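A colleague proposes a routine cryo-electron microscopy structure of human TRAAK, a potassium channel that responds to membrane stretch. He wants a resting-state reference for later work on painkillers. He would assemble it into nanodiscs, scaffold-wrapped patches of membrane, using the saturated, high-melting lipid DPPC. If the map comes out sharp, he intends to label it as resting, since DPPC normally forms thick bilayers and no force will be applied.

Such maps arise by averaging particles in whatever shapes the discs favor, so sharpness cannot identify a resting state. In nanodiscs of DSPC, another high-melting lipid, the E. coli stretch-gated channel MscL flattens and partly expands without applied force. In DOPC or DMPC discs it stays closed. Should DPPC do something similar to TRAAK, his reference would already be partly activated.

He should assemble DPPC and DOPC discs side by side, collect briefly on each, and compare averaged side views for changes in height and width. If those cannot distinguish TRAAK's states, he should compare preliminary maps with known structures before assigning a label.

"Can I count on DOPC to fix it, and what if it doesn't?" he might ask.

No. DOPC keeps MscL closed, but those lipid effects aren't established for TRAAK or for DPPC. It is simply the first replacement to try if DPPC looks activated. If both look activated or poorly defined, he should check disc quality, then screen DMPC. He should collect fully on the sample that matches the resting helix arrangement.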